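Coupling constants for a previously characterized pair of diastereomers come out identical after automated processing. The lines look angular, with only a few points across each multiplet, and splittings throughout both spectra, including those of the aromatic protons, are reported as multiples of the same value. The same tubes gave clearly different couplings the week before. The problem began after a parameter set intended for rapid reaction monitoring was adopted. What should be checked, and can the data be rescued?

The digital resolution is almost certainly too coarse. Peak positions are snapping to widely spaced data points, so different couplings round to the same value. Rescue depends on whether the points were lost in processing or never acquired.

Compare the acquisition time, acquired points, spectral width and processed size with the previous week's values (AQ, TD, SWH and SI on Bruker). Spectral width in hertz divided by processed size should match the repeating increment. Also check whether TDeff is discarding part of the FID.

If the acquisition lasted about 2 seconds or more, the data should be fully recoverable. Reprocess a copy of the whole FID, zero filled to 128k points with line broadening of 0.1 to 0.3 Hz or none, and measure the splittings manually.

If it lasted well under a second and the FID ends abruptly, the signal was truncated. Zero filling and forward linear prediction may recover larger couplings, but splittings near or below the reciprocal of the acquisition time remain unreliable. Rerun the tubes with 64k points and a 3 to 4 second acquisition, which takes only minutes.

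Either way, confirm that the aromatic couplings match their earlier values. Then save a separate characterization parameter set and review any other couplings reported since the switch.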